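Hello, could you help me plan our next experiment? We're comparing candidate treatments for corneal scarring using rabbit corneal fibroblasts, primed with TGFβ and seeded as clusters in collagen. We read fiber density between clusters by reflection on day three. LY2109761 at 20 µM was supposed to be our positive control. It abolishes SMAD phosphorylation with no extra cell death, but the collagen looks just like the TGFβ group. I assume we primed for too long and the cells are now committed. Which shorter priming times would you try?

Keep your priming as it is for one more plate, because the control compound may be causing this. LY2109761 can inhibit remodeling near 2 µM and promote it at ten times that concentration, through a MEK–ERK route that your SMAD blot and death assay would miss.

1. Compare primed cells with and without TGFβ in the gel. A clear difference already argues against full commitment.
2. Give 0.25, 0.74, 2.2, 6.7 or 20 µM an hour and a half before TGFβ, equalizing DMSO at 0.2% or less.
3. Run those doses without TGFβ too. Denser collagen than in vehicle means that the inhibitor is acting as a stimulus.
4. Plot (T − D)/(T − C) point by point, with T for TGFβ, D for the combination and C for vehicle. Watch for inhibition collapsing at the top.
5. Adopt as your positive control the lowest well-tolerated dose that blocks SMAD and remodeling without increasing the phosphorylated share of ERK.

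My numbers rest on sparse human dermal evidence, so rabbit cornea may differ. Revisit priming if the lower doses also fail and the drug-only gels stay at baseline.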